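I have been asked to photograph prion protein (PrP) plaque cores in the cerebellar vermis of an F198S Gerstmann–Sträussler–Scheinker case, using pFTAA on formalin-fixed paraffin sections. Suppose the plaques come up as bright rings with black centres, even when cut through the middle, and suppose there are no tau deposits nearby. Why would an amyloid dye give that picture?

Rings are what I should expect. In this material both pFTAA and HS-84 label the periphery and leave the core dark. The centre is real PrP amyloid, and thioflavin S lights it.

I can't say why the oligothiophenes miss it. The filaments might have a fold that these dyes cannot label, or tight packing and fixation might conceal the binding sites, but neither idea has been tested.

The ring is most likely amyloid-β, which encircles many cores in the same pattern, though diffuse PrP lies there too. Having no tau around gives me no grounds to call it PrP.

My next move is the same under either explanation. I'll find the cores with thioflavin S at 8 µm. One neighbouring section will get 88% formic acid for 15 minutes at room temperature, then the mid-region PrP antibody 3F4 at 1:500. Another will get NAB228 at 1:200 to place the amyloid-β, because thioflavin S can blend ring and centre. I'll photograph the confirmed thioflavin S cores and caption the rims separately.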